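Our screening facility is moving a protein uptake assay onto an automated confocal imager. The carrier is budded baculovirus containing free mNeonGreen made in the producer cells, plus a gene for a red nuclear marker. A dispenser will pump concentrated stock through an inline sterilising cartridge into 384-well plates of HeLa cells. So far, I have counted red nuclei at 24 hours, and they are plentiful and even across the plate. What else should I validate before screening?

Red nuclei appear whenever viral DNA arrives and is expressed, whether or not the particle still holds any mNeonGreen. Your counts thus validate gene delivery alone. The inline cartridge is filtering concentrated virus, which can drastically weaken protein delivery while leaving those counts nearly normal.

Take the cartridge out. Have the harvest passed through 0.45 µm PVDF before it is concentrated, use sterile reservoirs and tubing, and culture some dispensed liquid to check cleanliness.

Next, qualify the dispenser itself. From a single stock, dose some wells by hand and others by machine, matching transducing units per cell and staying below saturation. Wash and image at 4–8 hours, quantifying background-subtracted green intensity inside cell boundaries. Count red nuclei at 24 hours. Accept the machine if both measures agree with hand dosing. A drop in green alone means cargo is being lost. Avoid measuring total fluorescence in unwashed wells, which includes leaked protein.

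Should the cartridge be compulsory, add it as a third condition, since its effect cannot be predicted from its pore rating.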